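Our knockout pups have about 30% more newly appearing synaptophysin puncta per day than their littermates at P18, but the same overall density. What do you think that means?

The knockouts could have higher turnover or more mobile puncta, and daily images can't separate the two. At this age some synaptophysin puncta move, split and merge within minutes, and one that relocates scores as a loss plus a gain, with density unchanged. Large puncta move too, so size filtering won't fix it.

How much this inflates daily counts is uncertain, so start with movies of both genotypes, taking stacks every 30 seconds for up to 30 minutes. Compare the fraction moving, travel relative to your matching radius, and splitting and merging rates. Score blind, with the animal as your n and litter accounted for. Meanwhile, report net density change rather than formation rates.

If movement is negligible, higher turnover is likely. That suggests the gene helps stabilise presynaptic sites, with the extra additions being either compensation or repeated failed attempts. Score losses directly, then follow the survival of new and pre-existing puncta separately, which takes at least three sessions. If only new puncta die sooner, that points to failed stabilisation. If older ones also go, maintenance is affected. If losses really are normal, density should be climbing and you may just be too early to see it. For example, daily gains of 13% versus 10% separate the densities by only about 3% a day, which is easily hidden by variation between pups.

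The next possibility is delayed maturation. Turnover and travel both fall with age around this period, so a knockout running a few days behind would look more dynamic. Compare body weight and eye opening, and image again around P28 to P35. A delay should narrow with age, whereas a lasting stability defect should persist.

Dimmer labelling can also mimic turnover by making puncta flicker around threshold, so compare brightness and apparent turnover in back-to-back stacks for each genotype, and see whether the difference survives counting only puncta present for two consecutive sessions.

The extra puncta also might not be synapses, since synaptophysin labels travelling vesicle packets and unpartnered terminals. Stain for Homer1 or PSD-95 (gephyrin for inhibitory axons) to see whether fewer knockout puncta have a postsynaptic partner.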